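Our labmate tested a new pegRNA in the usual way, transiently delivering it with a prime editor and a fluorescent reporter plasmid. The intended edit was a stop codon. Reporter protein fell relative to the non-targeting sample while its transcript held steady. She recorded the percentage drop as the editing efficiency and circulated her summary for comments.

Take the efficiency from deep sequencing, as reads with precisely the intended edit over all aligned reads, and add a matched control pairing the same pegRNA with Cas9 H840A nickase lacking reverse transcriptase. Its fractional drop in normalized protein from the non-targeting sample measures the background. This matters because simply targeting a nickase to a reporter can reduce protein without changing the sequence or transcript level, and a non-targeting guide cannot reveal that. Meanwhile, the summary should claim only protein reduction and say that editing is unmeasured and probably lower.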